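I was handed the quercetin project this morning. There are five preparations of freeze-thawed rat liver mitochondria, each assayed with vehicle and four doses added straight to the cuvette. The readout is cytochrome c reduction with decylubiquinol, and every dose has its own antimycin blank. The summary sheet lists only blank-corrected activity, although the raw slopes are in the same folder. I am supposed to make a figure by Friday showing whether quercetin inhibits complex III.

I need those raw slopes. Quercetin is redox-active and could speed the antimycin-insensitive reaction without changing the total, so even matched blanks could create apparent inhibition.

I will plot the total rate T, the antimycin rate B and S = T − B against dose in identical absolute units. Then I will calculate changes from each preparation's vehicle, with confidence intervals, using ΔS = ΔT − ΔB. Falling T with stable B supports inhibition. Rising B with steady T suggests interference, though I cannot call T steady if its interval is wide.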